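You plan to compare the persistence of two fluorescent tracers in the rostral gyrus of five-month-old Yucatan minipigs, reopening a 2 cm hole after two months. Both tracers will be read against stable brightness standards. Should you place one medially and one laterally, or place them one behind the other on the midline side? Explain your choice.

Model answer: Laser drift is the obvious concern, but the standards account for it. The real issue is whether both groups remain equally observable over time. When representation changes, the trend partly describes who is left. Pooled lung-function references, for example, probably flatten the decline with age because their ancestry mix varies across ages.

Here, growing bone decides which tracer stays represented. The first layout would make the lateral tracer seem short-lived even if the two were identical.

The second layout is right, because in young Yucatans skull remodeling buries the lateral side of this opening within 1–3.5 months, whereas the medial side stays visible. Keep both tracers in the medial half, away from the sagittal sinus, and alternate their order between pigs. Chart them against surface vessels. Should either disappear, follow its vessels, widen the hole laterally and check fluorescence before scoring it as cleared.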